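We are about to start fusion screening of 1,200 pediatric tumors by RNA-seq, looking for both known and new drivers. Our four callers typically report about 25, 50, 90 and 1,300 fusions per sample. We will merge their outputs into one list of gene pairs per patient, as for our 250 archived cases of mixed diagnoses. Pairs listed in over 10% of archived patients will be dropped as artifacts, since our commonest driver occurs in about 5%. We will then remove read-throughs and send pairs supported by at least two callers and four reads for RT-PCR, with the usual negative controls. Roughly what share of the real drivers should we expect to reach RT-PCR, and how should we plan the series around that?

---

Your two-caller, four-read rule would suggest something like 80 to 90% recovery of expressed driver fusions, as a rough judgment. Low expression and awkward rearrangements will cost some, and read-through removal may catch a few real fusions between neighboring genes. Those losses should be modest, but the estimate also assumes that drivers survive the archive filter.

That looks safe because 5% is below 10%. However, 5% is how often your commonest driver is present, whereas the filter counts how often any caller lists it. You haven't given a measurement of that. About 13 of your 250 patients would carry it, so just 13 more with stray calls would erase it from the entire new series.

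Could that happen? A caller reporting 1,300 fusions per sample is probably accepting one or two reads. If its errors were scattered randomly across gene pairs, they would hardly matter. But highly expressed fusions can leak into other libraries through index misassignment or contamination, and repetitive or homologous partners can attract the same misalignment repeatedly. Your merged list gives those traces the same weight as a tumor with hundreds of supporting reads.

Mixed diagnoses keep true prevalence down but do not prevent these errors. The two-caller rule comes too late to rescue a dropped pair, and RT-PCR controls see only the survivors. I therefore think this is a substantial risk, particularly for recurrent drivers, which account for many patients each. Private novel fusions should mostly escape it.

As written, you could recover around 80% of driver events, or half or less if several common pairs are blacklisted. I can't tell which from these numbers, and I wouldn't budget on the higher figure yet.

Before starting, rebuild the archive frequencies, counting a patient only when the pair meets your two-caller, four-read standard. Then pass the archived cases with independently confirmed fusions through both versions and see where each is lost. Launch with the rebuilt filter once it retains those drivers, and size the RT-PCR work from that run, provisionally expecting about 80% recovery and somewhat less for novel fusions.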